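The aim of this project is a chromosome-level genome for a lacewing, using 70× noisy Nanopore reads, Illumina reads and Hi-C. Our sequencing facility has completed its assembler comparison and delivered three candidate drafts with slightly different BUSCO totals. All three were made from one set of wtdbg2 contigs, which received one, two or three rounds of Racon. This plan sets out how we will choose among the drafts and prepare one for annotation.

A lower-scoring draft can be worth merging when it was built from different read overlaps, as can happen when wtdbg2 is run with ordinary and with homopolymer-compressed seeds. Such drafts may contain different genes and span each other's breaks. Our candidates descend from one contig set, so they share their joins and gaps. Their scores differ through consensus accuracy, and none can bridge a break in another. We will therefore select the best and proceed without merging.

1. We will score all three with the same BUSCO version, lineage and options, and estimate base accuracy from Illumina k-mers. We will also record contig count and total length to confirm that polishing dropped no substantial sequence.

2. We will take the draft with the highest completeness, using k-mer accuracy to settle near ties. We will not assume that the third round is best, since extra polishing does not always help.

3. The selected draft will receive three rounds of Pilon, with the short reads remapped each time. This addresses the small insertions and deletions that make assembled genes appear fragmented or missing.

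4. We will map the long reads, plot the coverage histogram and choose haplotig purging cutoffs from its peaks. BUSCO will be repeated to check that duplication falls without an appreciable loss of complete genes.

5. We will compare short-read k-mers with the purged assembly to find missing or duplicated content, and revisit the cutoffs if purging removed too much or too little.

6. We will scaffold with Hi-C, inspect the contact map and break any misjoins that it shows.

The final report will give assembly size, contig and scaffold N50, single-copy and duplicated BUSCO percentages, and the fraction of sequence placed in chromosomes. That assembly will go forward to annotation.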